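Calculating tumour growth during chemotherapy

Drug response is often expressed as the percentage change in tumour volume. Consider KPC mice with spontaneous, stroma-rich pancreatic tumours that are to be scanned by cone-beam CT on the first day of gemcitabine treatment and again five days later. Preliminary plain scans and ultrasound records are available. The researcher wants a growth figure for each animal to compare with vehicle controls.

Tracing plain scans is the natural first choice, but invisible boundaries make the volumes guesswork. Instead, inject Fenestra LC intravenously, dosed as supplied, 24 hours before baseline. This liver agent slowly enters KPC tumours despite poor perfusion, producing patches up to liver brightness and remaining detectable at six days. Outline the complete mass each time, then calculate growth as 100 × (final volume − baseline volume) / baseline volume. Late enhancement favours the border, so counting only bright voxels could mimic shrinkage. Evidence is slight and qualitative, so validate volumes against ultrasound.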